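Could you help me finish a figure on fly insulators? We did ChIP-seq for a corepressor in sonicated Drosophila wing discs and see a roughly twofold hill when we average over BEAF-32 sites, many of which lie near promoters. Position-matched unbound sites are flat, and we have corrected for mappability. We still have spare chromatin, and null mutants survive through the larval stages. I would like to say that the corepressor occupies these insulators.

Your starting chromatin could contain that entire hill. Accessible sites can yield two to three times more DNA, which neither your unbound sites nor mappability correction accounts for. I would proceed in this order.

1. Sequence the spare chromatin as input, matching the ChIP's depth and processing.
2. Plot summed, deduplicated midpoint counts for ChIP and input at insulators (Ct, It) and unbound sites (Cc, Ic).
3. Compute R = (Ct/It)/(Cc/Ic) per bin. Test the four counts with Fisher's exact test, and shuffle site labels to check your threshold. Make sure a known target remains enriched.
4. Should R stay close to one, the figure shows no detectable enrichment beyond input. Should it rise, inspect the input for a trough that would explain it.
5. For any remaining enrichment, repeat ChIP and input on null discs, using the same antibody. This matters because active promoters and highly transcribed genes can appear enriched with the protein absent, and IgG may miss that.

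Claim occupancy if the enrichment exceeds input in normal discs and is lost in the mutant.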